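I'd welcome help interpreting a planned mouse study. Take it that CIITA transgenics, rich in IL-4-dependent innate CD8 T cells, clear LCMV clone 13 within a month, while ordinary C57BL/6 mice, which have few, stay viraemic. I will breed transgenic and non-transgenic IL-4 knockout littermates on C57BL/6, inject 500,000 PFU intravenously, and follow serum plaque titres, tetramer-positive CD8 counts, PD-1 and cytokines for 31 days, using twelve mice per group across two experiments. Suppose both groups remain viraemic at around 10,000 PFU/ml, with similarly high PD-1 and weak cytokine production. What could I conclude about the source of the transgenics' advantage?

The chain runs from the CIITA transgene through thymic IL-4 to innate CD8 cells, then to antiviral effectors and finally to serum virus. Removing IL-4 should break it near the start while leaving the transgene's other effects available. An advantage independent of IL-4 should therefore still separate the littermates. A titre of 10,000 PFU/ml is well above usual detection limits and below peak clone 13 viraemia, so the assay has room to show a difference.

IL-4 also acts elsewhere, notably on B cells, so its deletion might impair virus control independently. To explain this result, that impairment would have to turn clearance into persistence. This is unlikely: LCMV control relies mainly on CD8 cells and type 1 help, the antibody response is dominated by IgG2c rather than IL-4-dependent isotypes, and neutralizing antibody generally appears after the first month. Both groups also share the deletion. High PD-1 and weak cytokines fit ordinary exhaustion, although persistent antigen itself produces these features, so they are not independent proof of cause.

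The result would support the conclusion that the transgenics' advantage depends on IL-4, with the IL-4-dependent innate CD8 population its likeliest source. The transgene without IL-4 would confer no detectable protection through day 31. Staining uninfected mice for CD44-high, Eomes-high CD8 cells would confirm that the population was lost. Showing that those cells themselves carry the protection would take a further step, such as restoring clearance by adoptive transfer.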